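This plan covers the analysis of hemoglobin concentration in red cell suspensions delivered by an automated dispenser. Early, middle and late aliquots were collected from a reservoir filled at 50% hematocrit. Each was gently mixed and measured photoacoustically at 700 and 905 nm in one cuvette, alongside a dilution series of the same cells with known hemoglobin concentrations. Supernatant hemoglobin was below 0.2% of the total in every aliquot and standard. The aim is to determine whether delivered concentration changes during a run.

Near-infrared amplitude can misrepresent total hemoglobin when an appreciable share of the cells in concentrated blood has lysed, because the apparent value then follows intact-cell hematocrit. The supernatant values show that essentially all hemoglobin in these aliquots and standards is inside cells. We will therefore use ordinary calibration and interpret signal differences as concentration differences.

Peak-to-peak amplitudes will be adjusted for incident fluence and receiver gain, then separated into deoxyhemoglobin and oxyhemoglobin contributions using their extinction coefficients at the two wavelengths. The summed contributions will be fitted against known concentration in the dilution series, allowing curvature if the residuals call for it. Each aliquot's concentration will be read from that fit, and any value outside the calibrated range will be flagged.

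We will report mean concentration at each stage and the late-minus-early difference with its 95% confidence interval. A decline will be taken to mean that the dispenser delivers fewer cells, and thus less hemoglobin, per unit volume as the run proceeds. A rise will mean that it delivers more.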